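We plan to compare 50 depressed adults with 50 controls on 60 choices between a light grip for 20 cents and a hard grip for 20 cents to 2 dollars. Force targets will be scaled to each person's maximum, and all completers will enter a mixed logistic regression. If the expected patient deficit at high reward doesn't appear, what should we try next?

Weaker hands are the usual worry, but your scaled targets cover that. I would look at the fact that each group's curve merges people who may choose in quite different ways. When members that lack an effect are averaged with members that have it, the effect fades. In cell culture, resting protects against stress, but the advantage looks small if the comparison group includes cells that start resting after treatment.

Your equivalent would be people who choose hard on every trial, even for no extra money. They can be about three times as common among patients, making patients look keener at low reward and covering a high-reward deficit in the rest. Random effects may not absorb them.

Other labs' results are mixed, so plan a check now. Plot each person's choices against reward, count always-hard responders by group, and compare the counts with Fisher's exact test. Fit the same model with and without them, naming the primary analysis beforehand. Exclusion itself lowers the mean more in the group that loses more people, so report both fits alongside the counts.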